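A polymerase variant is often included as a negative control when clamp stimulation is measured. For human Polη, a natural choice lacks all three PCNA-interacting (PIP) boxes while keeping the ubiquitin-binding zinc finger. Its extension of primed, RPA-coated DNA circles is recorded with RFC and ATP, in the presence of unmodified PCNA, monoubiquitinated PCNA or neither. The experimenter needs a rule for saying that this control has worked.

A working control shows inhibition by both clamps. The loaded ring seems to hinder access to the primer end, and the zinc finger cannot provide stimulation unless a PIP box survives. Waiting for flat lanes or partial rescue means throwing away sound enzyme.

Divide the fraction of primers passing a chosen length in each clamp reaction by the fraction without clamp. Require two ratios below one, normal basal activity and stimulation of wild type run alongside. Because support for this pattern is only qualitative, establish cutoffs by repeating the assay with verified protein.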